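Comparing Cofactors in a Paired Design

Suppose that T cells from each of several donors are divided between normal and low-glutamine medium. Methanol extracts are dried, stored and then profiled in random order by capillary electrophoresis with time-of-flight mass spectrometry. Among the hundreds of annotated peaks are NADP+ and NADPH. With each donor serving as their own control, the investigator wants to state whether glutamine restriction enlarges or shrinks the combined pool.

These peaks can point the wrong way in every donor. Both cofactors degrade and interconvert during generic processing, and treatment may alter those losses, which pairing cannot correct. First see whether precursors and pentose phosphate intermediates contradict the apparent change. Even if they agree, extract fresh cultures in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralize after about three minutes, and run calibrated, targeted LC-MS that day. Confirm comparable spike recovery for each form in both media, then take the direction from each donor's summed moles per unit protein.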